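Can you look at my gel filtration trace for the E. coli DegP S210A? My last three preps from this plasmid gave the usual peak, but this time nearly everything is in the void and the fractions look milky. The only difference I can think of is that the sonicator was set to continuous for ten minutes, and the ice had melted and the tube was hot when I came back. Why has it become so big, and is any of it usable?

You almost certainly cooked it. I can't see the trace here, but a hot tube, milky fractions and a void peak all point to heat aggregation. Ten minutes of continuous sonication can unfold both DegP and host proteins, which then stick together in particles large enough to scatter light. S210A does form 12-mer and 24-mer cages around substrates, but those give clear solutions.

I'd start again, since even the soluble remainder may be loaded with denatured host protein. If you need something meanwhile, spin any fractions from the usual peak position at 20,000 g for 20 minutes and rerun the supernatant. Material that matches your earlier traces will do for pilot work. The milky fractions are only worth keeping as a gel marker, unless you want to refold from 8 M urea, which is usually more work than a fresh prep.

Next time, use your previous sonicator program, or start at 30 to 40% amplitude, 5 seconds on and 10 seconds off, for 2 to 3 minutes of total on time. Sit the tube in an ice and water slurry, avoid foaming, and pause whenever the lysate passes about 10°C.

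Clean the column before reusing it, typically with one column volume of 0.5 M NaOH if the resin allows, followed by water and buffer, because lodged aggregate can spoil the next run.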